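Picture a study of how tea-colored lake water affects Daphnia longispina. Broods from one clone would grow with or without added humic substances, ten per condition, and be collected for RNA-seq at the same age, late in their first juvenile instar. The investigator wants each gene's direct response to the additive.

Start from Daphnia pulex R9, where age-matched broods at this stage separate into two expression groups, one lower in the premolt genes kkv and nvd1. Should longispina behave similarly, each brood carries a background state s that its age doesn't reveal.

If a gene's log expression changes by k per unit of s, then

observed difference = direct effect + k × (treated mean s − control mean s).

A plain comparison includes that last term, so we need to measure s. Sequence each brood alone, plot principal components of the 500 most variable genes, and color by both markers and treatment.

If the markers barely vary, use the standard test. If they follow a split or gradient with conditions overlapping, try estimating s as the first principal component of their variance-stabilized counts. Compare `~ s + treatment` with `~ s` by likelihood ratio, inside a group replicating both conditions if groups are distinct. Without overlap the two terms can't be disentangled, so begin by timing molts in spare broods.

*"Can I count on that working in longispina?"*

No. Even in R9 it isn't known to improve on the plain comparison, and it can subtract real effects. Make the plot, adjust only if it shows that overlapping pattern, and report the unadjusted results either way.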